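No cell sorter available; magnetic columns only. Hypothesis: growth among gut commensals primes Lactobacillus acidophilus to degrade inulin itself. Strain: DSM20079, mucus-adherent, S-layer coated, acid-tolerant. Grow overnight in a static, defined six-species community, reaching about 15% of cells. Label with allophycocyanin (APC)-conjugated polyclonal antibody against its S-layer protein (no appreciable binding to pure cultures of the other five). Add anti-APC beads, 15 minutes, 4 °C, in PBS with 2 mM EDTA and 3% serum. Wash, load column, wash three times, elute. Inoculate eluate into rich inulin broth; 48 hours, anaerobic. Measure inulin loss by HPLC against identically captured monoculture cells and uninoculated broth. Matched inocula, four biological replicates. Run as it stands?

I need any extra inulin loss to belong to L. acidophilus. Cold, EDTA, antibody and beads could affect its activity, but the monoculture gets the same handling. Uninoculated broth covers abiotic loss, and the pure-culture tests make direct antibody cross-reactivity unlikely.

Those tests don't tell me what travels with a correctly labelled cell, though. An adherent, S-layer-coated strain grown overnight in a static community may form mixed aggregates. EDTA won't necessarily separate them, and the column retains a whole clump if part of it carries beads. Three washes mainly remove free cells. Starting at 15% target, I can't assume a pure eluate.

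Would a little carryover matter? A contaminant at 0.1% needs only ten doublings to match the original inoculum, which is easily possible in 48 hours of rich anaerobic broth. If it degrades inulin, it has its own food supply. Acidification might eventually restrain it, but perhaps only after the inulin is consumed. The monoculture arm has no such passengers, so carryover could produce exactly my predicted result in all four replicates, even with matched inocula.

A mock capture from the other five species would miss passengers attached to L. acidophilus. Colony purification would remove them, but could also erase the priming. I do better to deny them the outgrowth and measure the activity present at capture, which is closer to my hypothesis anyway.

I won't run it as it stands. I'll replace the 48-hour culture with an assay lasting a few hours, using concentrated, matched cells in non-growth buffer and following inulin breakdown by HPLC. I'll also quantify all six species by qPCR at the start and end, and attribute any gain to L. acidophilus only if the others are too scarce to plausibly account for it.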